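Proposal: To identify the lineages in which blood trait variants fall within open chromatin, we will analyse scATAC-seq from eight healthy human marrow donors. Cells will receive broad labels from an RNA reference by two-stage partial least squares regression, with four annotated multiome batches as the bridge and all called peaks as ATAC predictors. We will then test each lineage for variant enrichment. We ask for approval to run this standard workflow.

Review: One step asks a regression to learn from predictors that are individually almost always blank. Where detection is that sporadic, the weights can reflect accidents of sampling and carry over poorly to new observations. Combining predictors sacrifices resolution but can make each more dependable.

Here the step is labelling cells from peaks. Wrong assignments would mix lineages, tending to dilute a true enrichment or lend it to a population where it does not belong.

I would approve after one change, which is to begin the annotation with gene activity. Although having a bridge frees you from gene-level features, they can classify healthy marrow more accurately than peaks. The advantage probably comes from having fewer zeros. It rests on limited evidence, chiefly for broad types like yours.

Build the matrix from gene bodies extended 2 kb upstream, with one definition and one normalization for bridge and query. Keep the bridge's RNA-derived scores continuous, regress them on its gene activity, and assign each query cell the label with the highest rescaled prediction. Measure the gain over peaks by letting each batch predict the other three and averaging error over types. Use the winning labels to group the cells, and bring in the peaks for the variant analysis, which does need individual elements.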